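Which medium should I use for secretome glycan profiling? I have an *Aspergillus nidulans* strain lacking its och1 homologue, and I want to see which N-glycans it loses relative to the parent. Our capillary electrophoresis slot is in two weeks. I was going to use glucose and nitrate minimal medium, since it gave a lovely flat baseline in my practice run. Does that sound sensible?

Add Sabouraud broth and another medium in parallel, because your parent may not make the product on minimal medium. Wild-type *A. fumigatus* shows Och1-dependent glycans in Sabouraud, yet looks like its knockout in minimal medium. Your species may respond differently, hence the pilot.

Deal with background by using a single batch of each broth and running uninoculated blanks. Also include the mutant complemented from the constitutive *gpdA* promoter. You want parental peaks that are absent from knockout and blank and restored by complementation. Extra peaks in the *gpdA* strain alone indicate a working enzyme that your media probably fail to induce.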